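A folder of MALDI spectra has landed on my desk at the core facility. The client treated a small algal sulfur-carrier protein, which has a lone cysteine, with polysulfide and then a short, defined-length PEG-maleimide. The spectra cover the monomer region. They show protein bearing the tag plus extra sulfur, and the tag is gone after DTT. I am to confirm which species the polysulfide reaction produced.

I can support sulfur incorporation from these masses. What I cannot tell is whether the tagged molecules were separate chains before the tag arrived. Maleimide labeling can open a sulfur crosslink between subunits, and a tube containing nothing but covalent dimer could end up giving these peaks. Better mass accuracy would not recover that history.

The essential request is for treated protein that has never met the maleimide. I will run it on a non-reducing SDS gel, with no boiling, next to tagged material with and without DTT. The dimer's share of the summed monomer and dimer intensity in the untagged lane will be my crosslinking estimate. I want a gel because MALDI can display monomer peaks even for samples that electrophorese as dimers.

I will also collect spectra through the dimer range, with and without iodoacetamide, allowing 32 Da per sulfur and 57 Da per alkylation. Not all sulfur bridges are fragile, and this protein may form none. For now, my report will leave both a free persulfide and a cleavable bridge open.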